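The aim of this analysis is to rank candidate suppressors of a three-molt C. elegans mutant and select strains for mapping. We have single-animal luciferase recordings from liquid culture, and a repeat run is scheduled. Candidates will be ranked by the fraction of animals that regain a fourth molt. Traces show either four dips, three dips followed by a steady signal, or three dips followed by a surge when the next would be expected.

The surge sits where the fourth dip belongs, so it may mark failed pharyngeal cuticle shedding. Scoring it as bursting or death could discard real suppressors.

Before ranking, we will stop the repeat after the surges and examine heads and vulvas of trace-matched animals, including normal-trace siblings. All will come from assay wells, because agar growth can hide the defect. Cuticle attached through the mouth plug will count as an attempted fourth molt and partial suppression, reported separately from completed molts. Evidence for this reading is narrow, so each candidate requires anatomical confirmation.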